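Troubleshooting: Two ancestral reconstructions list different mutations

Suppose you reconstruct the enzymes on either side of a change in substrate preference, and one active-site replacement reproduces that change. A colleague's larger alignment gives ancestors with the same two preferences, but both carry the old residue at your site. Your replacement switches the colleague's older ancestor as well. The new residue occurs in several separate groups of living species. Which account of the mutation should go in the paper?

Such results arise because ancestral residues are inferred from the sequences and methods supplied, and a replacement can work without having occurred on that branch. This disagreement is known in flowering-plant salicylic acid methyltransferases; its frequency elsewhere is unknown. The likely explanation is that sparse sampling merges later independent gains, but alignment, tree or model differences could also be responsible. Matching phenotypes do not confirm timing, and further assays cannot separate these explanations.

Run your own pipeline unchanged on all available homologs, including transcriptome sequences. Read the site's posterior probabilities at both nodes and count its origins. Repeat with your original set and a few random subsets to see whether placement follows sampling. Then try another plausible tree or model.

Keep the functional shift, since both reconstructions support it. If the replacement stays on the branch with one origin, report a likely historical cause. If it moves later, call it only sufficient, re-estimate both ancestors and test the revised candidates. If placement varies unpredictably or with the tree or model, report sufficiency with unresolved timing.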